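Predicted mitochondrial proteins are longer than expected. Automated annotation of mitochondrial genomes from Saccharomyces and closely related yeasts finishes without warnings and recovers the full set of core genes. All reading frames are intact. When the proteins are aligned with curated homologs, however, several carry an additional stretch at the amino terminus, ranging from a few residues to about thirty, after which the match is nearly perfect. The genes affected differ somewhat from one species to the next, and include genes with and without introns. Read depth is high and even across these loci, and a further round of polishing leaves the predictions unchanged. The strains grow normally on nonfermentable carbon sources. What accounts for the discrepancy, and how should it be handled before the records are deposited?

The annotator has most likely chosen start codons too far upstream. These AT-rich leaders often contain in-frame ATA codons, which MFANNOT accepts as starts under translation table 3, so the reading frame is extended without any warning. ATA is not an established initiator in these genes.

1. Align each protein with curated homologs, using full precursors for Cox2 and Atp6, whose amino termini are cleaved.
2. Move the gene and CDS starts to the ATG matching the conserved start, leaving the assembly unchanged. With MFANNOT, rerun under table 4 (`-g 4`) for coordinates only, then recheck the starts.
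3. If no such ATG exists, retain an alternative start only with support from conservation, transcript mapping or peptides, and otherwise note the uncertainty.
4. Retranslate with the organism's actual code (table 3 for Saccharomyces) and list that table in the records. Record that starts were inferred from homology, and validate with table2asn.

Check the apparently normal genes too, since database homologs can carry the same error.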